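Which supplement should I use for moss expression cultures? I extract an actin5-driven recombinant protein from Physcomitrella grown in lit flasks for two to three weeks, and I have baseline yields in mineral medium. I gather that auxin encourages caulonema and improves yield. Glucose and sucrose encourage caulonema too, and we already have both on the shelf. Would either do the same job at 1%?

Your yield comes from tissue mass multiplied by product per gram, and caulonema formation guarantees neither. Auxin can raise product per gram severalfold, whereas 1% glucose or sucrose can remove most of it over your culture period. Glucose brings no compensating growth either.

Keep the medium sugar-free and compare flasks with and without 10 µM 1-naphthaleneacetic acid, at least in triplicate. Choose by total product on harvest day. The sugar evidence covers just one line and protein, so check yours if you wish, but keep sugar-free controls throughout, because week one can look fine.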